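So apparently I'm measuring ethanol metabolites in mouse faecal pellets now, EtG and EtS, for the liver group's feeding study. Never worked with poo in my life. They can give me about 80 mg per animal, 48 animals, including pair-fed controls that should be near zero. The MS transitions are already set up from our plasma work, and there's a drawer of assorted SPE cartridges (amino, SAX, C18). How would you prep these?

I'd extract with aqueous methanol and use C18 as a pass-through clean-up.

1. Keep pellets frozen until extraction, because bacterial glucuronidase destroys EtG.
2. Bead-beat 25 mg with both deuterated standards in 0.5 mL of ice-cold water/methanol (20:80), the methanol limiting enzyme activity.
3. Centrifuge, dry the supernatant at 40 °C and redissolve in 0.3 mL of 0.1% formic acid.
4. Pass through conditioned C18, collecting the flow-through and a 0.3 mL aqueous rinse for injection.

Try spiked spare control pellets first, and calibrate in that matrix. If suppression hides low spikes, use the amino cartridges, loading in acetonitrile. Elute EtS with 5:95 ammonium hydroxide/acetonitrile, since methanolic ammonia also releases EtG and interferences. Wash with 1% formic acid in methanol, then methanol, and collect EtG separately with 3% acid (1 mL each per 100 mg sorbent). This meconium sequence may need adjusting for pellets, so check the washes for EtG.

Ask for pellets straight from the animal, as spilled ethanol diet can contaminate cage droppings.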